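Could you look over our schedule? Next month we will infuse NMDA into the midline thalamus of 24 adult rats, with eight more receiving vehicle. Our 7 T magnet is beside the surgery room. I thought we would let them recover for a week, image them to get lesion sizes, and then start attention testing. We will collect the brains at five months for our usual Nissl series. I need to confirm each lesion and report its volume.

Numbers taken straight from that schedule could reject good lesions and understate the final damage. The MRI signal is faint by a week. Cresyl violet stains glia as well as neurons, so low-power outlines miss about half the lesion, and more after months.

1. Move the scan to one hour after infusion, when the bright region is largest. Use T2-weighted turbo-RARE with TR 2000 ms, effective TE 48 ms and 0.3 mm slices.
2. Confirm the needle position, then multiply summed bright areas by slice spacing. Vehicle leaves only a trace, and an NMDA rat with little signal has probably failed.
3. Keep that number for screening only. It averages about five times the eventual lesion and varies too much to correct.
4. At five months, stain 40 µm sections for NeuN. Starting randomly, trace the neuron-free zone, including gliosis, on every fourth section. Multiply the summed area by 0.16 mm.

Experience elsewhere is mixed, so compare your first scans, vehicle included, with histology before fixing an exclusion cutoff.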